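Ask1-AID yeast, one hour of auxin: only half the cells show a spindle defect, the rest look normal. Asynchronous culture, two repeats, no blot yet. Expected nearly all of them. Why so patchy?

My best bet is cell cycle timing. Ask1 loss only shows once cells build a spindle and attach chromosomes, so after an hour, part of which goes on degradation, many will still be in G1 or S phase or will have got through mitosis before depletion. Half is about what I'd expect.

Rescore your images by bud size and spindle length, then sample at 0, 1, 2 and 3 hours. If timing explains it, large-budded cells with defective spindles should accumulate as the checkpoint holds them. For a cleaner experiment, arrest MATa cells in alpha factor, add auxin for the last 30 to 60 minutes, release into auxin and score at 60 to 120 minutes alongside a solvent control.

The next possibility is incomplete depletion, so blot at 0, 15, 30 and 60 minutes. If Ask1 lingers, try fresh IAA at 0.5 to 1 mM, and if TIR1 is under a GAL promoter, induce it beforehand. Check too whether your TIR1 is fused to Skp1, which can slow depletion in budding yeast. If so, extend the blot to three hours or use plain TIR1, which is faster but leakier. Less likely is a mixed population, especially with TIR1 on a plasmid. Restreak and spot several clones on auxin plates, where they should fail to grow.

Short spindles can look normal despite faulty attachments, so a kinetochore marker such as Mtw1-GFP may reveal defects you are missing. If depletion stays poor, switch to OsTIR1(F74G) with about 1 µM 5-Ph-IAA.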